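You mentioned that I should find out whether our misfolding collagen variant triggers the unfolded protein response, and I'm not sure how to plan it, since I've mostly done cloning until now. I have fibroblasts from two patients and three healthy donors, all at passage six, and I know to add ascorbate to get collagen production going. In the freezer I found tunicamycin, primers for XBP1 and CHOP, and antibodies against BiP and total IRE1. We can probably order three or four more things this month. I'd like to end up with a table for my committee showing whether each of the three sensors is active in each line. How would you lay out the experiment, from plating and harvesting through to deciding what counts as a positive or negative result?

I'd measure one readout per sensor: XBP1 splicing for IRE1, PERK phosphorylation supported by CHOP for PERK, and target induction for ATF6. Order a total PERK antibody and qPCR primers for HSPA5 (BiP), HERPUD1 and RPLP0 as a reference. Check that your XBP1 primers flank the 26-base intron, since total IRE1 won't show activation.

Plate all five lines at about 150,000 cells per well in six-well plates, with separate RNA and protein wells. At 80% confluence, start three conditions: no ascorbate, ascorbate (50 µg/mL, fresh daily), and ascorbate plus tunicamycin (2 µg/mL for the final six hours). Harvest at 72 hours, using phosphatase inhibitors for protein. Run three independent experiments at matched passages.

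Resolve XBP1 products on 3% agarose and calculate the percentage spliced. Run the qPCRs, then blot for BiP and PERK, which shifts upward on a 6% gel when activated.

Set your criteria beforehand. A reasonable positive exceeds all three donors in every ascorbate experiment, with transcripts at least 1.5-fold above their mean. Score negative only if that line responded to tunicamycin, and call mixed results equivocal. Label ATF6 as inferred, because its targets aren't exclusive.

Negatives may be real, as many triple-helix variants accumulate without triggering a classical UPR.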